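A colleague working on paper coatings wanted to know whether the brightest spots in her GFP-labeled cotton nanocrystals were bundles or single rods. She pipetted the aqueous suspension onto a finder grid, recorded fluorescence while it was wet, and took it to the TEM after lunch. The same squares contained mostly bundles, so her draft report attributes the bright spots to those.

That conclusion does not follow, because evaporation drags crystals together and the bundles may have formed over lunch. She should repeat the experiment in 1% gelatin, which anchors separated crystals while preserving fluorescence and TEM visibility. The recipe is equal masses of 0.002 mg/mL suspension and 2% gelatin, heated for 15 minutes at 45 °C and cooled. She should settle 5 µL on the grid for 2 minutes, blot, record fluorescence promptly, and dry it for unstained TEM. Evidence is limited to bacterial cellulose, so she must verify that neighboring spots match for cotton.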